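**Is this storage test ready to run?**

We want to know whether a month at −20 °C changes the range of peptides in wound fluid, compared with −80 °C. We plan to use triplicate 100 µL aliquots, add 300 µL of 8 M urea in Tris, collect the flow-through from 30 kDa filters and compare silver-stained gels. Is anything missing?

**Best answer**

You're judging everything in the tube from the portion left after a purification. Such steps often remove some kinds of target more than others, and treating all samples alike doesn't bring those back. Soil scientists meet this when they rinse salt from separated minerals: organic carbon washes out too, by different amounts in different soils.

Your filter is their rinse, and it probably holds back peptides bound to large proteins or to the membrane. You could get two matching, sparse lanes and approve the warmer freezer without having seen the peptides that changed.

So change the buffer first, because urea alone recovers wound fluid peptides poorly. Adding 0.05% RapiGest surfactant or 0.1% trifluoroacetic acid 30 minutes before filtration gives a richer gel and more mass spectrometry identifications. Try both beside plain urea on one sample, and use the buffer giving the most unique peptides for both storage groups. If you do get a sparse urea-only lane, re-extract before reading anything into it.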